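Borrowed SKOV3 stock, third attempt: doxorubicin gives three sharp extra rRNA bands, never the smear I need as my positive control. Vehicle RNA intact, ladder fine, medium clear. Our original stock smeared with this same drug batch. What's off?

I'd suspect mycoplasma in the borrowed cells. Infection can turn doxorubicin's usual smear into a few sharp bands, and neither clear medium nor intact vehicle RNA rules it out. Band shape alone isn't proof, since apoptosis can also give discrete fragments, so this may instead be a differently responding subline or a misidentified line.

Quarantine the stock, run a mycoplasma PCR on the cultures you used before a fourth attempt, and send it for STR profiling, replacing it if either fails. Meanwhile, thaw and test your original stock or order authenticated cells for your positive control. If you must keep an infected stock, cure it, retest and repeat. A switch to a smear would implicate the infection.

If the borrowed cells pass, treat both stocks side by side at matched density, collecting floaters too. Try 1, 3 and 10 µM at 24, 48 and 72 hours, since smearing generally increases with dose and time. Leftover RNA from your original experiment can serve as a gel control until then.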